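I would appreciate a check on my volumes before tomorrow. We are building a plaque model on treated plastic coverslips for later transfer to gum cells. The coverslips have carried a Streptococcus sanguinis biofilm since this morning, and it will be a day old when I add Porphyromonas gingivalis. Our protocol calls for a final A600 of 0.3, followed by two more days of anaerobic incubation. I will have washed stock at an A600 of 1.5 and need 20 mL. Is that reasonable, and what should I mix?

Yes, go ahead at 0.3. Heavy seeding can undermine biofilm formation when P. gingivalis must colonize bare plastic by itself over several days. Your cells will meet an established streptococcal biofilm, where 0.3 is a workable density, so you have no reason to lower it.

The stock volume is 0.3 × 20 ÷ 1.5, or 4 mL. Add that to 16 mL of pre-reduced medium and incubate as planned. Confirm incorporation by species-specific qPCR, expecting P. gingivalis to be a small minority of the community, around a couple of percent.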